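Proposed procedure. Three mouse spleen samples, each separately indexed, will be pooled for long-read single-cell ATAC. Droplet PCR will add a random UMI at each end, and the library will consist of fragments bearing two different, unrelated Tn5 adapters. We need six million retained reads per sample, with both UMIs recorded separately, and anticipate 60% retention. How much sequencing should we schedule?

Comments. Confusing samples in the pool is no concern, because each has its own index. Tags added to both ends during amplification do raise the possibility that one is a copy of the other. Single-adapter libraries mostly yield matching pairs, probably because the ends of a strand anneal and extend, and mishandling those reads distorts yield estimates. This requires complementary adapters on the same strand. Yours are unrelated, so the standard treatment and budget apply.

1. Record the two UMIs as independent tags.
2. Divide six million by 0.6, giving ten million raw reads per sample.
3. Pool the samples equally and schedule thirty million reads.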